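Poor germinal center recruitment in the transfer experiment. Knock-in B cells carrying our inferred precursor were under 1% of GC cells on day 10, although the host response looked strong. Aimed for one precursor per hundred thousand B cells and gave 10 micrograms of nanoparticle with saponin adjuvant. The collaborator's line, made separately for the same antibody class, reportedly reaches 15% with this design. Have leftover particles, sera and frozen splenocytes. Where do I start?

Start by checking how many antigen-binding precursors actually took. My first suspect is a frequency well below the intended one, since often only around 5 to 10% of transferred cells settle in the spleen, and only some knock-in cells may express the right heavy and light pair. See whether your calculation allowed for both, and ask the collaborator for their measured frequency, receptor sequences and protocol.

Next most likely is that the lines aren't equivalent. Precursors of one class can differ greatly in affinity, which matters when they're rare, so compare both Fabs against monomeric antigen. Your line could also be anergic. If you have unimmunized donor splenocytes, or can bleed a donor, check probe binding, IgM, IgD and maturation. Few binders suggests mispairing or editing, while low IgM with poor calcium flux suggests anergy.

Third, your particles may present the epitope poorly, since a strong host response can be directed at the scaffold. Test the leftovers by SEC and precursor binding, and run the sera against antigen, epitope knockout and bare particle. Good precursor binding largely clears the batch, while poor binding calls for a new one.

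In recipient splenocytes, stain both congenic markers alongside antigen and GC markers, and count donor cells inside and outside the GC gate. Expansion outside it suggests activation with poor GC entry or persistence. Finding none is less informative, because unexpanded cells are near the detection limit and GC cells and plasmablasts freeze poorly. Also check strain background and sex, as male cells can be rejected by female hosts.

For the repeat, compare one in ten thousand with one in a hundred thousand, using four or five mice per group and the collaborator's cells alongside if possible. Measure take in unimmunized high-dose recipients on immunization day. If take is low, transfer more cells. If take is right but only their line responds, use a higher-affinity immunogen, or switch lines if yours is anergic.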